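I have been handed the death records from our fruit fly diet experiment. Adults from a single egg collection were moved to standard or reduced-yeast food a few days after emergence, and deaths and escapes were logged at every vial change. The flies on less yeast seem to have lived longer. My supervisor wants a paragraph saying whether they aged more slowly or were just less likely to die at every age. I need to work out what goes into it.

My first instinct is to fit the Gompertz hazard, h(t) = a·exp(bt), and name the effect after whichever parameter changes significantly. The flaw is that a and b trade off. For the same overall benefit, extra early deaths on low yeast raise the fitted baseline and flatten the slope, which reads as slower aging. Another collection could gain just as much life and earn the opposite label. Bootstrapping vials will not reveal this, because they all belong to one cohort.

So I need fresh cohorts, and I should request them today. My plan is as follows.

1. I will count time from the diet switch, including only flies alive then and censoring escapes. Kaplan–Meier curves and the Cox hazard ratio will lead the report.
2. With R's flexsurv package, I will run `flexsurvreg(Surv(t, event) ~ diet, anc = list(shape = ~diet), data = d, dist = "gompertz")`.
3. I will tabulate each arm's rate, a, beside its mortality doubling time, ln(2)/b, where b is the shape. Both get intervals.
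4. I will overlay fitted and observed curves, refit with delayed entry after the earliest days, and refit with the longest lives censored. If a and b move oppositely, I will suspect compensation first.
5. I will fit each new cohort separately. Writing Δb for the treated slope minus the control slope, I will compare cohorts with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), using each effect's standard error, and do likewise for Δlog(a).
6. I will label the diet only if an effect returns with similar direction and size. Calling the other parameter unchanged requires narrow intervals around zero.

The evidence for this caution comes from limited mouse work, and the checks are unvalidated precautions. Our repeats will show how stable the answer is in flies. For now, my paragraph can say at most that low yeast extended survival and that the split awaits replication.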